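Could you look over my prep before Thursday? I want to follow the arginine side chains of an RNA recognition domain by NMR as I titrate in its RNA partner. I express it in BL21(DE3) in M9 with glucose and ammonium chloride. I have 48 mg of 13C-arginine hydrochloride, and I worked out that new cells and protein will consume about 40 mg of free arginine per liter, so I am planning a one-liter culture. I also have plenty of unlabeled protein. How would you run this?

Grow 500 mL instead. Dividing your hydrochloride mass by 1.2 gives 40 mg of free arginine, which makes 80 mg/L in that volume.

Your budget assumes that added arginine shuts off the cells' own synthesis, but that feedback is not enough to ensure good labeling. Incorporation is sigmoidal in dose. It stays low up to about 40 mg/L and exceeds 85% at 80–120 mg/L, so a full liter would give you more protein but less labeled protein.

Add the arginine at an OD600 of about 0.6, induce 30 minutes later, and harvest after three hours at 37 °C.

Results vary between labs, so check incorporation before you use any RNA. Record 1H–13C HSQC spectra of the product and a concentrated unlabeled sample. Take the mean labeled-to-reference height ratio of the methyl peaks as s, and the same ratio for each arginine Cδ–Hδ peak as R. Average 0.011 × R/s across residues to estimate the labeled fraction. If it is low, try 120 mg/L in a small culture.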